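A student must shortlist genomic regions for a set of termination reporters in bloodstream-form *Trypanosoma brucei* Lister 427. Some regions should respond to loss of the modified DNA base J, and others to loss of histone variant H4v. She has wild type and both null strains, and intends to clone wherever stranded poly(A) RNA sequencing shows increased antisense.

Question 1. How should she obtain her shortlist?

She should make both poly(A)-selected and rRNA-depleted stranded libraries, splitting DNase-treated RNA from three cultures per strain. Next, she should count reads opposing each transcription unit in 5 kb windows with 1 kb steps and convert to reads per million mapped reads. Dividing mutant by wild type within each preparation gives profiles to plot against unit boundaries.

Question 2. What would her original plan leave out?

It would leave out the H4v regions. In these cells, H4v loss nearly doubles antisense across whole units, but only in depleted libraries. Switching entirely to depletion would cost her the J regions, because J loss produces peaks near termination sites only in poly(A) libraries.

Question 3. Does a shortlisted region necessarily allow readthrough?

No. Both libraries measure steady-state RNA, so separating readthrough from altered processing or stability takes a nascent RNA measurement. She should choose J candidates from the poly(A) peaks and H4v candidates from the units raised in depleted libraries, and describe both as regions of increased antisense.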